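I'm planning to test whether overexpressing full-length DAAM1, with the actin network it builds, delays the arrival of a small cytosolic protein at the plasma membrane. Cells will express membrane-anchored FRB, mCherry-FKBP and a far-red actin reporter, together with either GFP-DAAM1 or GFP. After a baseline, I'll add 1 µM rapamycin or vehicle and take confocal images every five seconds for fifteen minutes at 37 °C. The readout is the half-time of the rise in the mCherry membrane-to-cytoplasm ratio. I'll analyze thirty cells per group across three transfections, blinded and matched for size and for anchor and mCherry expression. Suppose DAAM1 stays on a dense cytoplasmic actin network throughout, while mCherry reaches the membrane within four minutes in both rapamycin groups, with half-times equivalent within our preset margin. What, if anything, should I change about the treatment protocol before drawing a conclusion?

Your half-time includes several steps: rapamycin must mix into the bath, enter the cell and bind FKBP, and the complex must then reach the membrane and be captured by FRB. Actin would be expected to hinder mainly the journey, so the meaning of equivalent half-times depends on how much of the total that journey occupies.

Several other worries are already covered. DAAM1 stays on a dense network throughout, so the treatment has not removed the obstacle you meant to test. Matching cell size and expression addresses differences in distance and anchor capacity, while vehicle controls cover solvent effects and imaging drift. Rapamycin also inhibits mTOR, but both groups receive it, and major downstream remodeling is unlikely within four minutes. Nor would I expect 1 µM to saturate the two partners separately, since rapamycin alone binds FRB weakly.

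The timescale is the remaining difficulty. A protein the size of mCherry-FKBP should diffuse across several micrometers of cytoplasm in a second or a few seconds. If recruitment takes minutes, most of that time probably reflects drug delivery and binding. For illustration, tripling a two-second journey would add only about four seconds to a sixty-second response, which is less than one frame and could fall within your margin. A high bath concentration does not guarantee fast activation, because entering rapamycin must load a substantial pool of FKBP.

I would therefore add one check before interpreting the result as unhindered movement. Repeat the treatment in both groups with a threefold higher rapamycin concentration, keeping the solvent and addition method the same. If recruitment speeds up, drug supply was contributing to the original half-time and could have masked slower transport. If it does not, drug supply is an unlikely explanation, although slow capture could still hide a modest delay.

Your existing result would support saying that DAAM1 overexpression does not delay recruitment by 1 µM rapamycin beyond your preset margin. I am confident in that reading, and would extend it to movement through the cytoplasm only if the groups remain equivalent when recruitment is measured on a timescale approaching that of diffusion.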